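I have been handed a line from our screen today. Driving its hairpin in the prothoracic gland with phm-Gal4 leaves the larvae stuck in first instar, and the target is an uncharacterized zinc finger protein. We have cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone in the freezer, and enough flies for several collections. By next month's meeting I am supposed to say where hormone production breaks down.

The natural first try is to feed cholesterol and count second instars against vehicle. But RNAi leaves some activity, and extra substrate can carry most larvae through one molt even when many enzymes are low. I could end up blaming transport wrongly.

So I need the furthest stage reached. I'll feed knockdowns and controls each compound or vehicle at 25°C, then record instar and size on day 5. From the L3 fractions I'll calculate (precursor − vehicle)/(ecdysone − vehicle), provided ecdysone itself works well. Near one means full rescue, judged against my replicate scatter.

What would convince me of a supply problem? Cholesterol would have to restore development to completion, as it should in an npc1a knockdown run alongside. A jump between successive compounds would instead mark the last limiting step, and a steady climb would suggest a generally weak pathway. I should order 5β-ketodiol and 5β-ketotriol, since without them I cannot separate a late block from general weakness.

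Uptake differences could also produce a climb, so I'll check enzyme transcripts in dissected ring glands before believing one.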